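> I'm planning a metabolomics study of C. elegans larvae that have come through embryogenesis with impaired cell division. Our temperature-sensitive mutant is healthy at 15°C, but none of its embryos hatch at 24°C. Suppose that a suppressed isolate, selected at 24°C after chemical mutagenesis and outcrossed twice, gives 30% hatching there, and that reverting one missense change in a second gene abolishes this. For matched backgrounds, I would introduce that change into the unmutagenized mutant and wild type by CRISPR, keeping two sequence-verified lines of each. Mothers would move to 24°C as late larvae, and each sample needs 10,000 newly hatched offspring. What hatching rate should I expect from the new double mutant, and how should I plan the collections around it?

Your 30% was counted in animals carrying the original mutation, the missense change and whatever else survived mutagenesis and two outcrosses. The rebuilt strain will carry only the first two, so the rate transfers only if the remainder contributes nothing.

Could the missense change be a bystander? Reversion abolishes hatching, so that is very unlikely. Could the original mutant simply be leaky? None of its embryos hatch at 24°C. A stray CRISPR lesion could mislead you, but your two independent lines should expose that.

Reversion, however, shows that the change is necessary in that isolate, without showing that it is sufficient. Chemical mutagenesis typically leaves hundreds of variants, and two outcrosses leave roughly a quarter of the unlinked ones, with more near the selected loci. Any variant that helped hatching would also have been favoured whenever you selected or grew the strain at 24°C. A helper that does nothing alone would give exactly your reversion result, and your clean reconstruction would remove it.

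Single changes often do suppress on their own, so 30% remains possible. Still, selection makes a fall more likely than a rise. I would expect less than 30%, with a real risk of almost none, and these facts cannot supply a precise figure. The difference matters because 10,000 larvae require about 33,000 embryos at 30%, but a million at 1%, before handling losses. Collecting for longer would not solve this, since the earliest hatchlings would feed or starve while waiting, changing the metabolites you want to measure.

Could anything replace the help that those variants might have supplied? Temperature is the obvious candidate, because a temperature-sensitive protein usually regains activity as it cools. Hatching requires enough activity to get through embryogenesis, so a real suppressor could raise that activity and still leave nearly every embryo short at 24°C. Its effect should show best near the temperature where the unsuppressed mutant just begins to survive. Your figures do not locate that point, but since the isolate already hatches at 24°C, I would look close by first.

Make the CRISPR lines, and trial them at 23, 23.5 and 24°C beside the unsuppressed mutant and the original isolate. Measure the temperature at the plates, shift all mothers as late larvae, and record eggs laid and live larvae recovered within your collection window. Extend the series downwards if necessary. I expect a little cooling to improve the yield even if the rebuilt lines give almost nothing at 24°C.

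Use the warmest condition where both double mutants give a practical yield while the parent remains mostly dead. Because cooling could also remove the defect you want to study, watch some early divisions there to verify that it persists. Then grow all the comparison strains at that temperature, with enough mothers to supply 10,000 larvae at the measured yield.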